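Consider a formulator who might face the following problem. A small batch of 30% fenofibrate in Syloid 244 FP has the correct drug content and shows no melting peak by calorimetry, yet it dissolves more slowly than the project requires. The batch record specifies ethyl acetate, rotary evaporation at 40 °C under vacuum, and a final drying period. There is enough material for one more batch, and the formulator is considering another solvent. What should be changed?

The evaporation conditions should be changed. This formulation releases markedly more slowly after cool vacuum evaporation than after atmospheric boiling, whether it is made from ethyl acetate, acetone or isopropanol. Changing solvent therefore spends the remaining material on the smaller influence. Heat may keep the drug dissolved as it enters the pores, or vacuum may strip solvent too quickly, but neither explanation has been proved.

The calorimetry result does not clear the process. Nearly amorphous powder can release slowly, so performance has to be judged by dissolution itself.

Remake the batch by adding 5.6 g silica to a solution of 2.4 g fenofibrate in 100 mL ethyl acetate. Keep the evaporator open to atmospheric pressure at 77 °C and 50 rpm until the visible liquid has gone, which may take 30 minutes. Reserve vacuum for a further 30 minutes of drying below 10 mbar.

Run the old and new powders together in a non-sink dissolution test, sampling between 5 and 120 minutes. Enter the atmospheric boiling step in the batch record for all subsequent preparations.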